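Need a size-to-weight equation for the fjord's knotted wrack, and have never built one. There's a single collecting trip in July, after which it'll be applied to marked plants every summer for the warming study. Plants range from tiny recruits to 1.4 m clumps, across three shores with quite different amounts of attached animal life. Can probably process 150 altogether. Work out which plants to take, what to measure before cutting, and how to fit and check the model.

Take 50 plants per shore and predict dry weight from length and basal circumference. The usual length × widest circumference² fits better, but if mussels settle on your marked plants, they inflate that girth and bind the fronds, which break when separated. Calibration fit won't reveal this.

Spread each sample across five or six size classes, roughly doubling in length, with extra large clumps because they dominate biomass. Include thin and bushy plants at the marked plants' tidal height, but well away from them.

Before cutting, measure exactly as you will each summer. Define a plant as everything on one holdfast, then record its longest frond and the circumference around all shoots 2 to 3 cm above the holdfast, at consistent tape height and tension. Add widest circumference where fronds separate freely, in case your plots stay clear of mussels. Note frond number and any receptacles, and have a second person repeat 20 plants. Recruits of 2 to 10 cm need their own length-only equation. Just count smaller ones.

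Cut just above the holdfast, then remove animals and epiphytes and weigh them separately, so fouling doesn't count as wrack. Record blotted wet weight and dry at 60°C to constant weight, subsampling big clumps if necessary.

Regress log weight on log(length × basal circumference), then see whether squaring circumference, separate length and circumference terms, or shore, improve cross-validated predictions. Correct back-transformed weights by multiplying by exp(residual variance/2). Plot residuals against size and fouling, and predict each shore from the other two. If shore totals miss by more than about 10%, I'd keep shore-specific terms. Trust plot totals more than small individual changes.

Warming could itself change plant shape, so keep the raw dimensions and, if cutting ever becomes possible again, recheck with 20 to 30 unmarked plants.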